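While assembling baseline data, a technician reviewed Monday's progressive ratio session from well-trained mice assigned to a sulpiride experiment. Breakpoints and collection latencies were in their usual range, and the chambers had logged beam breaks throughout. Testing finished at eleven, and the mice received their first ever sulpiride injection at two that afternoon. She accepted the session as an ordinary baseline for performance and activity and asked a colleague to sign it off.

Her decision is sound. Normal task scores can conceal reduced spontaneous movement when a dopamine antagonist is present during testing, because practised responses may resist exposure that suppresses roaming. These mice finished three hours before their first dose, so sulpiride could not have influenced either kind of behaviour. There is no hidden drug effect to look for in this session. She can enter the breakpoints and latencies, express each beam's counts per minute as usual, and keep Monday in the baseline.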